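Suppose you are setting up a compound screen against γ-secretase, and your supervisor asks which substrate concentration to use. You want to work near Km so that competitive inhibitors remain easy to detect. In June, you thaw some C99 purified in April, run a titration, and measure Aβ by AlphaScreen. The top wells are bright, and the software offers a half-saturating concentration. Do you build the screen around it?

Not yet, because that number depends on the dim wells. After freezing, especially for over a week, C99 can keep the top of your curve while scrambling the bottom. Aggregates linking the beads are the likely explanation, though the evidence is thin. Your synthetic standards will not show it.

So repeat the titration with C99 straight from purification. Serially dilute the low-substrate reactions, matching C99 in the standards, and check that fourfold dilution gives a quarter of the calculated Aβ. Once the samples dilute proportionally, fit Km and choose your screening concentration.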